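Placental alkaline phosphatase is used to map where a gene switch works in a mouse. Heat and an inhibitor are meant to remove the animal's own phosphatase activity, but in kidney plenty can survive, from an unknown enzyme. A well-behaved switch then appears to fire in the wrong organ.

Yeast geneticists meet a related surprise when they mutate a toxic enzyme's active site. Produced in bulk, the "dead" version can still halt growth, probably through a trace of catalysis. The two cases need not share any chemistry to share an error, which is assuming that a treatment leaves nothing behind.

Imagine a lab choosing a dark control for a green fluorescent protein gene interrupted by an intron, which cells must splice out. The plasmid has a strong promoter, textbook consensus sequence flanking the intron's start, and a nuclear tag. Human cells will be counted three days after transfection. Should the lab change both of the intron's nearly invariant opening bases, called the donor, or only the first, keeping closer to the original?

The smaller change asks one blemish to abolish an activity, in a setting where abundance can compensate for inefficiency. Like the yeast enzyme, the damaged RNA is made in bulk, and its good flanks probably keep it spliceable. Like the kidney, the supposed blank would give a signal. A threshold set above it would discard real positives. Kidney background has to be measured and allowed for, but this background can be engineered out.

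Change both bases. Although single donor mutations cripple natural genes, either one alone leaves a substantial share of cells glowing in this kind of reporter. It takes a second hit, in the other base or a flank, to turn it off. The evidence covers only one intron, so test the double mutant beside the original with a transfection marker, checking that both its brightness and its positive fraction match cells given the marker alone.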